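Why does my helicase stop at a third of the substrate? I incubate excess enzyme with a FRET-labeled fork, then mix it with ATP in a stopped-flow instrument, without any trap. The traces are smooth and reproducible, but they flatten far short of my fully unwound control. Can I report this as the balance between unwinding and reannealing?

Best answer: Try reversing the mixing order first. Starting with ATP can roughly halve the plateau, even with monomeric enzyme and beautiful traces. Incubate the helicase with 2 mM ATP and 10 mM magnesium for five minutes at assay temperature, then start with DNA. Run your original order alongside, matching final concentrations and preincubation time, and compare plateaus and rates. A higher plateau means your protocol was limiting the yield. The evidence comes from one helicase, so yours may differ. If the orders agree, investigate reannealing, inactivation and ATP depletion.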